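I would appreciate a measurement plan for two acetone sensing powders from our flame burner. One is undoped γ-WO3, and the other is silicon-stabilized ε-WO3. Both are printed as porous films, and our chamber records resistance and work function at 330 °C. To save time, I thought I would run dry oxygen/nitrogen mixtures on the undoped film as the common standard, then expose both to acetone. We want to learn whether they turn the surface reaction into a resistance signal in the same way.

The most important change is to drop the common standard. Undoped, flame-made γ-WO3 can show a non-monotonic relation between resistance R and work function φ as oxygen varies, even under dry conditions. Molecular adsorption may be responsible, by altering dipoles without a corresponding change in conduction. The evidence is narrow and the cause unsettled, but a bad standard would distort your conclusions about both films.

1. Verify the chamber with an SnO2 sensor, so that you can distinguish unusual surface behavior from an equipment fault.

2. Take each WO3 film from 0 to 20% oxygen and back. The ε phase may supply a usable reference where the γ phase does not, but its slope belongs to that film alone.

3. Examine R and φ on separate plots against oxygen. Require a reversible rise in each, followed by a linear relation between ln R and φ. Publish a failing series as points only, since choosing a subset would also choose the size and sign of your apparent affinity shift.

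4. Deliver about 0.1 to 50 ppm acetone in dry air, keeping the oxygen fraction identical throughout. Include several doses below 1 ppm to catch any early leveling of φ.

5. Obtain m for each film from ln(R/R_air) = Δφ/(mkT). At your temperature, one resistance decade corresponds to 120m meV. The γ film can be log-linear here despite failing with oxygen, and its acetone slope is then the sounder basis for your comparison.

6. Read m near one as compatible with depletion control, allowing for hidden proportional dipoles. If m is far lower, or φ stalls while R falls, check the probe's resolution. Seek spectroscopic evidence before invoking subsurface states or affinity changes.

7. Compute Δχ = Δφ − m_ref·kT·ln(R/R_air) where you have an independently validated m_ref and an unchanged bulk. Elsewhere, give an interval covering plausible slopes.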